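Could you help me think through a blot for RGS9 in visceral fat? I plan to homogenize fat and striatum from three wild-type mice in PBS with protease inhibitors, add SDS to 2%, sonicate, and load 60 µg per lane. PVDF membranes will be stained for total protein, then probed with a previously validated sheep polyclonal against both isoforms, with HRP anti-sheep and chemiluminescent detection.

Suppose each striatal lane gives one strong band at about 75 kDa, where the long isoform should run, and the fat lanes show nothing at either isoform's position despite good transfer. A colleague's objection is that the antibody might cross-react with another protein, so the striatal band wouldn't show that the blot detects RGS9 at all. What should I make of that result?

You should conclude that the blot detects RGS9-2 in striatum, and that neither isoform is detectable in visceral fat under these conditions. Your colleague's objection is too unlikely here to change that reading.

Polyclonal antibodies can cross-react, but consider what that explanation requires. An antibody already validated against RGS9 would have to miss it in striatum, where the long isoform is especially abundant, while strongly recognising one unrelated protein that happens to run at the same position. A single strong band at the predicted size, in the expected tissue, in all three mice is much more simply explained as RGS9-2. The lack of a short-isoform band at about 55 kDa also fits, because that form is mainly retinal.

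Cross-reactivity would deserve more attention if the antibody were uncharacterised, if there were several bands to choose among, or if you were claiming a surprising positive band in fat. None of those applies. Cross-reactivity also adds signal, so it could not itself have emptied the fat lanes. You do not need knockout tissue to use striatum as a positive control for this purpose.

The rest of the design supports the comparison. Both tissues go through the same extraction, and 2% SDS with sonication should solubilise membrane-associated RGS9. The total-protein stain shows that the fat proteins reached the membrane, and the striatal band shows that the primary antibody, secondary antibody and substrate all worked.

Show the striatal and fat lanes together at the same exposure, alongside the total-protein stain, and word the result in terms of detection, as for any negative blot. You could write: “RGS9-2 was detected at approximately 75 kDa in striatum, whereas neither RGS9 isoform was detected in visceral fat (60 µg protein per lane, three mice).”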